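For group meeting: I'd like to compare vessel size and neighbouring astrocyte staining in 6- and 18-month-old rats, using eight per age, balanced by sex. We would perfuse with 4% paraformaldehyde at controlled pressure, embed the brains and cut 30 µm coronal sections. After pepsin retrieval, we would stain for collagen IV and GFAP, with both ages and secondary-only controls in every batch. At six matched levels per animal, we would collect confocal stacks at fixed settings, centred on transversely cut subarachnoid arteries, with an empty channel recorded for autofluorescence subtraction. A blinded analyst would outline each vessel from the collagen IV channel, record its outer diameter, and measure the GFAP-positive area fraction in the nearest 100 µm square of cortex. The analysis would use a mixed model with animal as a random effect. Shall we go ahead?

Will we have enough suitable arteries? Coronal sections cut only some surface vessels transversely, and meninges can tear away during handling. Still, embedding helps hold them in place, and six matched levels should provide several profiles per rat from comparable locations. Many more profiles would add little, because our precision depends mainly on having eight animals per age, which the mixed model respects. That should reveal a large age effect, though probably not a difference in ageing between sexes.

Pepsin could give us too little retrieval in older, more cross-linked tissue, or damage GFAP if digestion runs long. But these arteries are exposed at the section's edge and cut faces, and we need only their outline, so moderately weaker collagen staining should barely move the diameter. Antibody access is likewise unlikely to be limiting in retrieved 30 µm sections. Having both ages in every batch spreads processing variation evenly, and controlled perfusion limits differences in distension, although we will still be measuring fixed outer diameter rather than living calibre.

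Lipofuscin could inflate the GFAP-positive area in older rats, but the empty channel and secondary-only sections address that. The cortex nearest a subarachnoid artery also includes the glia limitans, which is bright at any age. Might it leave no room for an increase? In a very thin sampling strip it could, but a 100 µm square extends well beneath it, and the same placement rule applies to both groups. Since the arteries lie outside the brain, the measurement describes neighbouring superficial cortex, which suits our question. Larger vessels will not take up more of a square placed within cortex, and outlining them blind on collagen IV keeps GFAP from influencing their size.

None of these risks looks likely enough to justify more tissue or another step, so we should go ahead as planned.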